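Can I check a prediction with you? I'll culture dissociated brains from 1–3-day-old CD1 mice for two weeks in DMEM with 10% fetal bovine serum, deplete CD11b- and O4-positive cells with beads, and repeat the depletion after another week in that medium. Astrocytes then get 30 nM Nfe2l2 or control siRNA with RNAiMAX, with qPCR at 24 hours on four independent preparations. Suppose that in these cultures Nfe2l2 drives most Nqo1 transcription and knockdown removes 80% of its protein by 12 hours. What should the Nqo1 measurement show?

Three weeks in 10% serum will leave these astrocytes more proliferative and reactive than those in a resting brain, which could shift their baseline Nrf2 activity. To change your prediction, though, that state would have to make Nqo1 largely independent of Nrf2, and you have specified that Nrf2 drives most of its transcription in these very cultures. Both siRNA groups also share the same culture history.

Nqo1 mRNA should therefore be clearly lower with Nfe2l2 siRNA than with control siRNA. If transcription falls roughly in proportion to Nrf2 protein, the transcript will head towards about 20–40% of control. By 24 hours it will have had at least 12 hours to decay, so it may not have reached that floor. Assuming a half-life of several hours to half a day, my rough estimate is 40–65% of control, or about 0.6–1.3 cycles later after normalisation. Compare each knockdown with the control from the same preparation, and expect a decrease in all four.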